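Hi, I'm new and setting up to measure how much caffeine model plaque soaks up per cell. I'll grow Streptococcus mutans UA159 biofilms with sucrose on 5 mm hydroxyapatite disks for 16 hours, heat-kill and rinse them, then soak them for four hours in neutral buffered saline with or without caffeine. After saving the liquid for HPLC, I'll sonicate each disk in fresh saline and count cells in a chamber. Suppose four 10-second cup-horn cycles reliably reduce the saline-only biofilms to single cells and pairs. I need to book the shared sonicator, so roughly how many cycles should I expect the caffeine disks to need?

A counting chamber shows you particles, and those tell you the number of cells only once the biofilm has come off the disk and broken apart. Four cycles do the job for your saline disks, so what matters is whether a caffeine soak could make the same material harder to disperse.

With sucrose, S. mutans builds sticky sugar polymers called glucans, which provide much of the biofilm's strength. In a growing culture, caffeine might change how much glucan is made. Your biofilms, though, are grown, killed and rinsed before they meet it. Dead cells cannot respond, and any glucan-making enzyme that survived the heat has no fresh sucrose to work with.

Next, consider whether caffeine could toughen the existing matrix chemically. At neutral pH it is a small, uncharged molecule, so it cannot bridge charged polymers as calcium does, and it does not cross-link them as a fixative would. It may stick weakly to the matrix, which contributes to the uptake you are measuring, but that gives little reason to expect stronger glue. The buffer also keeps the acidity steady, so the mineral surface should behave alike in both groups.

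Heating and four hours of soaking could each alter how the biofilm breaks up, but your saline disks go through both, so those effects are already included in the four cycles. Finally, you sonicate in fresh saline, so the sound travels through practically the same liquid each time. If caffeine happened to loosen the matrix a little, four cycles would still be enough.

Book for four 10-second cycles per caffeine disk, the same as for the saline disks. I am quite confident that you will not need extra sonicator time.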